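A bee researcher would naturally assume that two lights are equally attractive if bees spend equal time in each. Yet with ultraviolet and blue matched this way, most walking bees enter blue first. Ultraviolet probably keeps its visitors longer, which evens the score.

A spectroscopist might similarly call silk's helices disordered when one band looks identical along and across the fibre. Other bands reveal alignment, and two helix types probably offset each other in the first. Each summary blends unlike contributions.

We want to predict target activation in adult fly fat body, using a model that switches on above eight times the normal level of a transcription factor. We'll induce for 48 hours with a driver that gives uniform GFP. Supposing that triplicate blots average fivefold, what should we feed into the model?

| Case | Summary | Hidden parts |
|---|---|---|
| Bees | Total time | Entries and stays |
| Silk | One band | Two helix types |
| Flies | Blot ratio | Responding and unchanged cells |

Unchanged cells dilute rather than oppose, so the signal shrinks without vanishing. Entering five predicts no activation, whereas a responding quarter would sit at seventeenfold, well over the threshold.

Uniform GFP doesn't guarantee that a second protein accumulates in most cells, so check each construct. Another bulk assay won't separate the parts. Immunostain the factor at 48 hours, identify every nucleus independently, and measure the responding fraction f against uninduced controls. If the remainder are unchanged, run the model at 1 + 4/f and at 1, then weight the outputs by f and 1 − f.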